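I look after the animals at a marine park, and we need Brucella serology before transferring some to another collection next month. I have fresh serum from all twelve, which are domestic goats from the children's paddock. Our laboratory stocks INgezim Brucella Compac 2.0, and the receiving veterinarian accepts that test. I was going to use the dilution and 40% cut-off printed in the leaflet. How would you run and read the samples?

Go ahead as you intended. Had you been moving dolphins, the leaflet's dilutions could have given false positives, and I would have suggested 1:20, checked against known-negative and culture-positive sera. Goats are among the kit's intended species, so you have no new dilution to establish. Prepare the sera as directed for goats, include the supplied controls, and confirm that those pass. Convert each optical density to percent inhibition using the leaflet's formula, and read it against 40%. If any animal is positive, hold the transfer and arrange official confirmation.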